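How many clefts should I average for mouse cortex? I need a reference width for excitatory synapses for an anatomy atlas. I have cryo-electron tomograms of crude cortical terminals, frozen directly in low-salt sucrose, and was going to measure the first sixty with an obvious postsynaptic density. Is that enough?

First trace each postsynaptic membrane in three dimensions, and separate closed compartments from open patches, setting ambiguous ones aside. A patch can stay attached, density and all, across a gap roughly 30% too wide, about 40 nm instead of 31. Averaging more clefts cannot remove that bias. Terminals with closed compartments tend to stay near the intact spacing, so average them separately as your internal control. Support for this is limited and comes from rat, so compare the groups within each mouse preparation, and check the closed group against intact synapses before it enters your atlas.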